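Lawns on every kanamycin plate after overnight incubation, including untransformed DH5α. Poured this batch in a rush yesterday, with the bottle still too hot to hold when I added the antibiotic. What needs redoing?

Redo the plates and the transformations, since those lawns contain unselected cells. Kanamycin tolerates heat fairly well, so suspect a wrong dose or bad stock as well as the hot agar.

1. Make fresh 50 mg/mL kanamycin in water and filter sterilize it.
2. Cool the agar to about 55°C, add 1 mL per litre and swirl thoroughly.
3. Streak untransformed DH5α and a known resistant strain on the new batch. Only the resistant one should grow.
4. Retransform from leftover DNA, allowing an hour of recovery at 37°C. You can run this alongside the controls.

If DH5α still grows, your cells are probably contaminated or mislabelled, so use a fresh batch. If you have no DNA left, streaking the lawns onto good plates may rescue transformants.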